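How can a next-day count miss infections that really happened? I've been reading about Anaplasma, a bacterium counted by the compartments it forms inside cultured cells. These start emptying before the customary count, so the total comes out low. Adding a protein-synthesis inhibitor before they empty preserves them. What I take from this is that a culture keeps rewriting its record until someone stops it.

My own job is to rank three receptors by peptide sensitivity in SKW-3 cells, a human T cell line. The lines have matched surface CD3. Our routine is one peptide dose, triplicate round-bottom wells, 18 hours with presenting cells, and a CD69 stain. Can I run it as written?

I too have a long unwatched interval, in which early evidence could vanish. Instead of compartments, I stand to lose the gaps between lines, as slower ones approach the CD69 plateau. I might then call unequal receptors equal. The inhibitor trick doesn't carry over, since my signal isn't escaping, and I can simply stop sooner.

In Jurkat cells, receptors about tenfold apart in early sensitivity can look identical overnight, and about 4 hours is the time to compare them. I can only suspect the same of SKW-3, so the routine needs a pilot first. I'll sample at 2, 4, 6 and 20 hours, look for gaps that close, and run the ranking when the strongest line is above background and still climbing.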